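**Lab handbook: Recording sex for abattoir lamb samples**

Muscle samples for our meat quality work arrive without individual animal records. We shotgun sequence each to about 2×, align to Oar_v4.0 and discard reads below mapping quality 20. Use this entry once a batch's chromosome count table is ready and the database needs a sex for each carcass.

1. Divide length-normalised X counts by each length-normalised autosomal count, so chromosome size cancels. Record the ratios' mean (Rx) and standard error (SE = SD/√26).
2. Plot the batch and confirm two groups. Expect females around 0.74 and males around 0.42 on this reference, so the human 0.80 threshold misses ordinary females.
3. Set thresholds between your groups, because extra sequencing will not raise them. Begin with Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY, leaving others unassigned.
4. Include known-sex controls, because these starting thresholds are not independently validated.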